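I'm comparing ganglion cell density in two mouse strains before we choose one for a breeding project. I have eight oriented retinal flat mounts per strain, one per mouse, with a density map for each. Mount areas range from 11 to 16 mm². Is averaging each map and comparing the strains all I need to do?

Average each map only over the retinal territory that all sixteen mounts share. Mouse ganglion cells thin out toward the margin, so a mount that lost more edge during dissection gets a higher average and a lower total, which could mimic a strain difference.

Digitally close the relief cuts, center the maps on the optic disc with superior upward, and retain positions containing tissue in every map. Compare the resulting means, one per mouse. Inspect the margins too, since your smaller mounts might simply come from smaller eyes.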